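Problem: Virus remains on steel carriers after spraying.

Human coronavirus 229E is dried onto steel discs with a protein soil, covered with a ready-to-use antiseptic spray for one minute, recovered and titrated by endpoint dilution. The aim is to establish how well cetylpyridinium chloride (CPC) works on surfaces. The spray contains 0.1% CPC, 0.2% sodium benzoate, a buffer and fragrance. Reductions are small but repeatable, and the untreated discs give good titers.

Possible cause: The formulation is suppressing its own active. Benzoate can weaken CPC, probably by associating with it and favoring micelles over free surfactant. A finished product can therefore leave many times more virus than CPC alone would. Spraying more discs only measures the same mixture more precisely.

Remedy: The decisive move is to test CPC by itself and then restore the other ingredients.

1. Obtain the complete composition and flag aromatic or hydrophobic anions, including preservatives. Convert amounts with mM = 10,000 × percent (w/v) / molecular weight. This spray has about 14 mM benzoate against 3 mM CPC.
2. Treat parallel discs with the spray, plain 0.1% CPC, and CPC plus each flagged ingredient at its product concentration. Include the spray base without CPC if available, remembering that an inactive base can still inhibit. Keep volume, pH, soil and contact time equal.
3. At one minute, elute and stop the reaction immediately with a validated neutralizer or size-exclusion column. Establish recovery and residual cytotoxicity for every liquid, since their detection limits may differ.
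4. Express each result as log10(control titer / treated titer), using control discs dried and processed identically. A loss of reduction beyond disc-to-disc variation identifies an antagonist. When both members of a pair leave no detectable virus, dilute them or cut the exposure and repeat.
5. Compare the reconstructed mixture with the spray. If they still differ, verify the CPC content and investigate the remaining ingredients. Benzoate does not explain every weak product.

Reporting: Until these discs are run, list the result under the spray's name and note that CPC alone is probably stronger. Do not adjust the number. Support for the benzoate effect comes from a small amount of in vitro work with another coronavirus, so its size on steel must be measured. If only the spray's performance is needed, the original test suffices.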